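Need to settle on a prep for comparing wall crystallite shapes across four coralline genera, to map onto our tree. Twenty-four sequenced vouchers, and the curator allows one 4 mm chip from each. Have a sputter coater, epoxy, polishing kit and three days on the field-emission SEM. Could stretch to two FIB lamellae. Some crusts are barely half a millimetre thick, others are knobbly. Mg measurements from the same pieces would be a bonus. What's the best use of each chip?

I'd snap each chip along the growth direction, scoring shapes on one half and embedding the other. Split knobs lengthwise and leave thin crusts on their substrate.

Coat the fracture with 3 to 5 nm of platinum and image at 3 to 5 kV, comparing the same tissue and wall layers throughout. In Lithophyllum, primary wall plates can look granular outside the hypothallus, so include the base or an overgrown conceptacle. This may not hold everywhere, so check hypothallus against epithallus in each genus.

Polish and carbon coat the epoxy half for Mg by microprobe or standardised EDS. Afterwards, repolish, etch (try 0.1% acetic acid for 10 to 30 seconds) and recoat to see crystal arrangement. If thin crusts won't split cleanly, embed whole chips and score etched sections for all 24, so preparation can't mimic phylogeny.

Practise on non-voucher material, allowing half a day of SEM time. Save FIB for ambiguous shapes, since two lamellae can't represent four genera.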